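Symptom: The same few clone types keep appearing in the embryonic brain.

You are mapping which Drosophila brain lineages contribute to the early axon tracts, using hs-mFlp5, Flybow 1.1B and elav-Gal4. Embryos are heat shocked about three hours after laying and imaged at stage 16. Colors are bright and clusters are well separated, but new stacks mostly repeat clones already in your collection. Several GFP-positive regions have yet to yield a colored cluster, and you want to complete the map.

**Likely cause.** The shock may come too early for some neuroblasts. In the ventral nerve cord, these reagents appear to recombine after a neuroblast leaves the neuroectoderm, often after it has divided once. An early pulse therefore favors early-delaminating lineages, and further screening mostly adds duplicates. This timing is inferred from the clones recovered, so test it in the brain before relying on it.

**Remedy.**

1. Make one-hour egg collections at 25°C and assign them to two cohorts. Shock each cohort only once.
2. Shock one at stages 5–8, about 2.5–3.5 hours after laying, and the other at stage 11, about 6–7 hours. This is the change that matters most, although these nerve cord windows are only starting points for the brain.
3. Immerse sealed agar plates at 37°C for 28 minutes, adjusting the duration until clones are separable.
4. Limit further switching by cooling to 14.5°C. Leave early embryos for 16–18 hours and late embryos for 20 hours. Return them to 25°C for 5.5 and 2 hours respectively to strengthen fluorescence.
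5. Image live at stages 16–17, with default GFP as the anatomical guide.
6. Classify clones by cluster position and axon route, and tally each type by cohort.

**Checking the fix.** If the empty regions fill mainly from the late cohort, timing is the likely explanation. Move the shock toward the delamination time of any lineage that remains rare. If both cohorts give the same range, do not assume this bias explains the gaps.

**Remaining limits.** Describe early lineages from the early cohort, since a late pulse misses progeny already born. Even early clones may lack their oldest neurons. Before concluding that a lineage sends no axon into a tract, consult dye-labeled references or label single neuroectodermal cells with DiI.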